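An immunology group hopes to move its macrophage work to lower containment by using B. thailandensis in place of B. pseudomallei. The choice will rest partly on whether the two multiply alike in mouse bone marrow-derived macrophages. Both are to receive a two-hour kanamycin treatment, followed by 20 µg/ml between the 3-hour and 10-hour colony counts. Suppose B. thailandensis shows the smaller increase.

**1. Would that result justify rejecting the substitute?**

No. In these cells, seven hours at that dose reduces recovery of both species, with the greater effect on B. thailandensis. Without it, they multiply similarly. The group could discard a useful model over a gap that depends on the medium.

**2. Why is it not enough that both receive the same, barely lethal dose?**

Weak killing in medium alone does not show that a dose is harmless in infected cultures, and equal treatment cannot cancel unequal effects. Probably the macrophages take in kanamycin, which then acts most on the more sensitive species, although the drug might instead suppress growth outside the cells.

**3. Which experiment should inform the choice?**

Infect for one hour at one bacterium per cell, apply 500 µg/ml kanamycin for two hours, wash thoroughly, and continue without antibiotic. Plate lysates at 3 and 10 hours, along with supernatants to detect extracellular regrowth. Divide each species' late count by its baseline, and use those drug-free ratios in assessing the substitute.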